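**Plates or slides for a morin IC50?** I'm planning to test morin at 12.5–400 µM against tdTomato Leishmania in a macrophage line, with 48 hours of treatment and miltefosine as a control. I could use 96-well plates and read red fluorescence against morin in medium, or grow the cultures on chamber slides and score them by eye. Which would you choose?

**Best answer.** Look at what your blank leaves out. It contains the compound but no cells that have spent two days in it. Subtraction only works when blank and sample share the same unwanted signal, and whatever is left gets called target. Spore researchers run into this when they read extracts against buffer: unidentified ultraviolet absorbers can make a mutant almost devoid of dipicolinic acid appear well stocked.

Your equivalent would be a macrophage with few parasites that still looks bright. Morin raises red background from roughly 75 µM, probably through fluorescence of cell-associated compound. That figure rests on limited evidence, but your range extends well above it, so expect an inflated IC50 or none at all.

Go with slides. Flavonol aglycones can mask even tdTomato, and neither washing nor blanks reliably cure it. Fix, stain with Diff-Quik and count amastigotes under oil in 200–500 macrophages per culture. Fit the IC50 from percentage infected times mean load per infected cell, normalised to vehicle. Plates are usable only at doses where washed, morin-treated, uninfected cells read like vehicle controls and infected wells show no rise with dose.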